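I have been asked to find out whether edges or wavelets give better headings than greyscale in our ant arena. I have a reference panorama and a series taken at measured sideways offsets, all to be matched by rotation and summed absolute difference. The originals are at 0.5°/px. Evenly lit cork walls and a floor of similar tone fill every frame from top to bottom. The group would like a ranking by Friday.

My first question is whether ordinary greyscale makes a fair opponent. It can be unfairly weak outdoors, where dark plants stand against bright sky. Those large differences seem to pull the match towards close silhouettes, and edges and wavelets gain simply by turning uniform sky into zeros. With such pictures I would need a baseline with the sky zeroed.

These frames contain only cork and floor of about the same brightness. There is no sky, and no bright blank region that could act like it, so I have nothing to mask. Raw greyscale is the right baseline, and I will use it as it is.

I will run it against Canny edges and first-level vertical Haar magnitudes at 0.5, 1, 2 and 4°/px. An error above 22.5° will count as a failure, and each score will be the offset where a tenth of locations fail. Then I will see whether other cutoffs change the order. If a feature encoding clearly wins, I can report it as better than pixel intensities in this arena.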